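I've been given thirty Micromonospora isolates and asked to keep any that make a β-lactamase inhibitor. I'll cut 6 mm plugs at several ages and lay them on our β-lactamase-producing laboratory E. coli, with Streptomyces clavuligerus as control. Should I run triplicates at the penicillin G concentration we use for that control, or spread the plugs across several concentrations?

The first option borrows its test strength from an outstanding performer. Less capable subjects can fall below the response threshold and seem to have no capacity at all. I remember this from malaria parasites: a drug dose that lets detergent release one cytosolic protein leaves another behind, for unknown reasons, until the dose is raised.

Our control could be that easily released protein, reassuring me while I throw away modest producers. In the Streptomyces assay on Klebsiella, 6 µg/mL penicillin G can miss activity that is plain at 60, probably because partial inhibition matters only when the enzyme has plenty to destroy. With my organisms that is only a suspicion, but a strong control cannot dismiss it.

I'll take the second option. First I'll titrate penicillin against our E. coli to find the highest concentration allowing an even lawn. Then I'll compare zero, our usual dose and that ceiling, my equivalents of 0, 6 and 60, with sterile plugs throughout. If the suspicion is right, some isolates should give zones only at the ceiling. None gets scored negative before all three plates are read.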